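A cytometrist would naturally assume that a cell bearing a Rorc lineage reporter, but no apparent T cell receptor, is an innate lymphoid cell. From my reading, many are really T cells with little receptor on display. Staining for an independent marker, CD5, unmasks them.

Pharmacologists make a similar bet on Nb37, a sensor for the signalling protein Gs. Activation of the related Gq/11 family also moves it, padding the apparent Gs response until an inhibitor strips that share away. Both readouts cover more than their names admit.

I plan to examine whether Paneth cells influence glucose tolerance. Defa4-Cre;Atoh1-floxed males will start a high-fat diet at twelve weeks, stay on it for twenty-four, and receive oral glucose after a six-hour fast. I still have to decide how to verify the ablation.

My equivalent bet is that the genotype means "lacking only Paneth cells" at thirty-six weeks. Enteroendocrine cells also need Atoh1, and their hormones regulate insulin. Losing them could hand me a metabolic phenotype that I would mistakenly award to Paneth cells.

This cross is known to broaden with age into general small intestinal secretory loss, leaving the colon unaffected. The few observations come from TNF-overexpressing mice, so I must check timing in mine. At thirty-six weeks I will count chromogranin A, MUC2 and lysozyme cells per crypt-villus unit against diet-matched littermates. No gate or inhibitor can correct for absent lineages. If the loss is broad, I will describe it that way, and test the Paneth hypothesis in validated mice of 6–10 weeks.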